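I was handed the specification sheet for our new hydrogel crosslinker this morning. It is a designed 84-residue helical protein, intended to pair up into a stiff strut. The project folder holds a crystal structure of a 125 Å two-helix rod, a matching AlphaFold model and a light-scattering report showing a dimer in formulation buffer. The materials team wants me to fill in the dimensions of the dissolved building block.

Which of these actually measures dissolved dimensions? None does. Two hairpins packed together would give that mass too, and lattice and predictor could share a preference that the buffer overturns. I'll request small-angle X-ray scattering directly off a gel-filtration column. P(r) will give me the length. The gradient of ln[qI(q)] against q² is −Rc²/2, giving the cross-sectional radius while qRc stays under 1.3. Roughly 125 Å with Rc of 8–9 Å supports our strut, whereas 65 Å with 10–14 Å suggests four helices from folded chains. Meanwhile, I'm marking both dimensions unverified.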